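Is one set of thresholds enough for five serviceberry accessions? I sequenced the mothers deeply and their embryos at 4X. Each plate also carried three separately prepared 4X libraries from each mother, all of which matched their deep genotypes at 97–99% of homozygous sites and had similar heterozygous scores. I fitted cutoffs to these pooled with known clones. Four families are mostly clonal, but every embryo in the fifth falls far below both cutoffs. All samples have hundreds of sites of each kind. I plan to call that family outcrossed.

Yes, use the one set and call those embryos outcrossed.

Shared thresholds go wrong when a particular mother's DNA matches itself unusually badly at low coverage. Her clones then show the same poor scores and appear to carry paternal alleles. That would have shown up in your fifth mother's three 4X libraries, and they score with everyone else's. Her background error is ordinary, so there is no reason to model her separately or sequence more controls.

The usual interpretation follows. Her embryos carry alleles she lacks at her homozygous sites, well beyond the error measured in her own DNA, and they also differ at her heterozygous sites. That combination points to sexual seed sired by another plant. Cutoffs set at the fifth percentile each lose about one true clone in twenty, but that would not put a whole family far below both.

Report the cutoffs and site counts, and show the maternal libraries on the same plot as the embryos. Describe the result as applying to the seeds you sampled from that accession.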